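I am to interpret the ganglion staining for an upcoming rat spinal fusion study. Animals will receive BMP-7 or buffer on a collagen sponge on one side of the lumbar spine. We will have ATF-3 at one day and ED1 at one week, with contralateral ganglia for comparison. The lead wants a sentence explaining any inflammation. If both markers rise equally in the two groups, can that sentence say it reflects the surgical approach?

I should start with what the groups share. Each gets the approach, and each gets a wet collagen sponge. Equal counts would tell me that BMP-7 adds nothing detectable, but would leave both shared causes standing. The sponge is a real contender, since buffer-soaked collagen at this site can push ganglion and nerve macrophages above the level from surgery alone within a week.

Does ATF-3 rescue the sentence? No. Its rise at one day is much the same with or without the sponge, so it can look entirely surgical while the macrophage response is partly due to the implant. The contralateral ganglia are no help on this point, having been spared both the dissection and the sponge.

What I need most is a set of rats that have the operation and receive nothing. The steps are these:

1. I will ask for about five, with exactly the same exposure and bone preparation, to run alongside about five buffer-sponge rats and the BMP-7 group.
2. We will collect spinal nerves as well as ganglia on day 7 and cut evenly spaced sections.
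3. Someone else will code the slides, and I will count ED1-positive cells per tissue area, analysing them apart from ATF-3. I won't substitute bulk CD68 mRNA, which can be equivocal despite a difference in counts.
4. I will compare buffer sponge with surgery alone for the implant's effect, then BMP-7 with buffer for the protein's.

That gives me an answer for our own collagen product. A clear excess gets attributed to sponge and buffer together, though I couldn't call it damage from cell numbers. With no clear excess, I will write that we detected no implant effect at day 7 and give the group sizes.

I will request the extra rats today. If they are refused, my sentence for a shared rise will read, "Macrophages increased in response to surgery and implantation combined."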